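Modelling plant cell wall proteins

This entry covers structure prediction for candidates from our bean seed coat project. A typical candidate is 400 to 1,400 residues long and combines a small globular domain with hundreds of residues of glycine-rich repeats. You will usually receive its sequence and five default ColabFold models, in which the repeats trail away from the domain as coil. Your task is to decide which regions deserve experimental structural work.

1. Count non-gap sequences at each alignment position before discarding any region. MMseqs2 can leave repeats almost unaligned, so five coiled models may reflect one inadequate search. If coverage is already deep, expect little from searching again.
2. Otherwise, prepare fragments under about 1,000 residues, keeping domains whole. Leave repeats unmasked, because masking removes the information you need.
3. Run Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits. This step matters most, as it can recover hundreds of times more sequences.
4. Start with 50% minimum query coverage and 20% minimum identity. Lower the coverage threshold if it removes relatives of the small domain.
5. Confirm that the repeats gained depth. Evidence for the benefit is narrow, so check each protein.
6. Predict five models with eight ensemble passes, which resample the alignment and are distinct from recycles. Relax them with Amber.
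7. Compare topology across models, runs and repeat domains. Report depth and pLDDT by domain for both searches to expose any dependence on the alignment.
8. Retain a recurring fold as a hypothesis, even near pLDDT 50. Test it by diffraction or NMR, because AlphaFold2 can invent solenoids.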